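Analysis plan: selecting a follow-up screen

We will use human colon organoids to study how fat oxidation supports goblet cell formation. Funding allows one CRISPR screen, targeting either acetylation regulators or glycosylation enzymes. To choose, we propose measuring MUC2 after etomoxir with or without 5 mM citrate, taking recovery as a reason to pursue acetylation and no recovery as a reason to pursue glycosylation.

Add a citrate-only arm before using MUC2 to select a library. Even pH-adjusted, 5 mM citrate suppresses goblet and ciliated transcripts in mouse airway cultures. Whether that reflects metabolic feedback or something else, the same behaviour in organoids could steer us away from a real acetyl-CoA shortage.

Because reports vary by laboratory, we will check locally in at least three independent cultures, sampling day 0, pH- and sodium-matched vehicle, citrate, etomoxir and both together. Suppression will prompt lower doses in the hope of finding a usable one. Rescue will be repeated at any dose sparing MUC2, with acetyl-CoA measured afterwards.

We will also inhibit SLC25A1 and ATP citrate lyase individually, since restricting cytosolic acetyl-CoA can impair airway ciliation and might reproduce our defect. A null result will require confirmed depletion and follow-up with knockdown or BMS-303141.

Rescue or a reproduced defect will favour the acetylation library. Failure at a harmless, replenishing dose, plus normal differentiation despite depletion, will favour trying glycosylation. With any other outcome, we will hold the order.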